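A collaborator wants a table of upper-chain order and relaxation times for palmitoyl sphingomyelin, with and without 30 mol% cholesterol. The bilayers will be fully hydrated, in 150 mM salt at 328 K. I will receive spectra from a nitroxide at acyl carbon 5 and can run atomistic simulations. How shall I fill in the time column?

It is tempting to fill one column from another, or from a stand-in's numbers. Either move assumes that a relationship survives a change of conditions. If it doesn't, the assumption shows up in the table looking like a finding. Here, copying the label's trend might invent a sphingomyelin slowdown, while converting order through a cone with one diffusion coefficient might invent an acceleration.

My grounds for suspicion come from simulated fluid DPPC. There, cholesterol makes the upper chain far more ordered, yet its effective correlation time stays about the same, as the nitroxide's roughly doubles. The mechanism is unproven and other labs' results are inconsistent. Sphingomyelin also hydrogen-bonds differently, so I must check it directly.

I will simulate both compositions with labels present. My host axis will be the cross product of the two C–H bonds at acyl carbon 5, and my probe axis that of the two N–C bonds. Once each second-rank correlation function has flattened, I will fit two exponentials above a plateau of S². The weighted mean of the two decay times goes in the time column, independently of S, with separate rows for probe and host.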